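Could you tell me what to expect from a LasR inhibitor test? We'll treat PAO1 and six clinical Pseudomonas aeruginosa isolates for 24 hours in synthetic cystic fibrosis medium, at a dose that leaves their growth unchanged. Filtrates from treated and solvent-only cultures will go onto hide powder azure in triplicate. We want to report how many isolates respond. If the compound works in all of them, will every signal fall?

The usual objection is that less protease might just mean fewer bacteria, but your dose doesn't affect growth. I'd look instead at the gap between what you block, a single pathway, and what you measure, an outcome with several potential suppliers. A successful block can be invisible while another supplier remains. Drugs that reduce interferon signalling, for instance, hinder blood stem cell expansion in one medium yet seem useless in another, possibly because inflammatory cytokines there stand in for the lost signal.

For you, the stand-ins might be proteases made independently of LasR, though that idea is untested. I suspect that some isolates could keep their hide signal despite good inhibition, and you'd count them as nonresponders.

Even mutating lasR can go undetected on hide powder in clinical backgrounds, while a reference pair shows the expected drop. Casein and elastin digestion typically fall by two-thirds or more in such mutants, so judge your compound on those. Put 30 µL of each filtrate on a 6 mm disk on milk agar for 16 hours at 37°C, and assay it with Elastin-Congo Red too. Convert readings using dilutions of untreated filtrate, and include clinical lasR mutants where available to show what full inhibition should look like. Count an isolate as responding when both activities fall, even if hide digestion doesn't move.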